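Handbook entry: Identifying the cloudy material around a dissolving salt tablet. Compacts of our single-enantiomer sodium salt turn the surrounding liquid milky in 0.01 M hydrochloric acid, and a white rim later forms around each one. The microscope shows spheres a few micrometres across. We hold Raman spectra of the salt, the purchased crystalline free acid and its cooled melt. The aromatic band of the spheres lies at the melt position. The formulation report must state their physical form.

A crystal can have a Raman band at the same position as the amorphous drug. A match to the melt therefore argues only against the crystal forms you measured. Droplets can turn into another polymorph while keeping both that band and their round outline.

1. Sample the compact surface, milky liquid and rim separately, for example at 2, 10, 20 and 60 minutes. Measure immediately while wet, because crystals can develop within tens of minutes, inside or outside the droplets.

2. Record pH each time, because the salt can neutralize the acid and redissolve the product.

3. Average about five differently oriented crystals for each crystalline reference, because orientation changes intensities, although positions stay fixed.

4. Compare whole spectra with all three references, including 2850–3100 cm⁻¹. Amorphous drug should show the melt's broad bands throughout, so shifts or shoulders suggest another form.

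5. Test crystalline order at every location and time, however good the match. This step matters most. Use second harmonic generation (SHG), because single-enantiomer crystals lack an inversion centre and can produce it, whereas amorphous material gives no bulk signal.

6. Confirm a narrow peak at half the excitation wavelength to exclude fluorescence. Overlay SHG with a Raman image, preferably stimulated Raman for speed, because leftover salt may also be bright.

7. Rotate the polarization, because poorly oriented crystals can look dark. If SHG is unavailable, or a compound could form centrosymmetric crystals, use polarized microscopy or diffraction.

8. Confirm suspected polymorphs by powder X-ray diffraction and repeat with fresh compacts, because replicates can differ. Record any drying, which can change the form.

Report "amorphous" only when the whole spectrum matches the melt and a suitable test finds no order. Evidence for this error comes from one drug and its frequency is unknown, so check each compound.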